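A sample goes on changing until something actually stops it. Cattle blood is a good example: its neutrophils, a kind of white cell, start dying within hours despite refrigeration. An evening assay therefore finds fewer healthy cells than were drawn that morning, because the intended preservative leaves the relevant process running.

**Exercise**

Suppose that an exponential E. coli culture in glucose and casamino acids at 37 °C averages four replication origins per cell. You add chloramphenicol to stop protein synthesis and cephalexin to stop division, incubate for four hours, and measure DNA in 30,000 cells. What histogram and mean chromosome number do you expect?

**Solution**

The reading comes long after a treatment that blocks only some activities. Those that escape can move the sample onward. Chloramphenicol corresponds to the refrigerator, and origin firing to cell death. Translation ceases almost immediately, but initiation can continue, probably aided by transcription. Expect clean peaks at powers of two, since the extra rounds also finish, but a mean that may be nearer five than four.

Chloramphenicol thus gives an upper bound on the starting origin number. Rifampicin stops initiation sooner, so count with 300 µg/ml rifampicin plus 36 µg/ml cephalexin for four hours. Not every laboratory finds the same discrepancy. Check yours by running both treatments on halves of one culture and taking the ratio of the means.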